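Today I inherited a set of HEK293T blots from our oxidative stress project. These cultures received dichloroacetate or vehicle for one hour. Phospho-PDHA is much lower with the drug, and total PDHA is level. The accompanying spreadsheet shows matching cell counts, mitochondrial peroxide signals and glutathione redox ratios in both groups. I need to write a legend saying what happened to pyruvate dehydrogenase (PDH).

The redox readings match between groups, and the treatment is simply a PDH kinase inhibitor. Had oxidants risen, I would expect oxidation of three DLAT cysteines to lower activity despite dephosphorylation. Reports on that vary, and I would check it with a direct assay. Nothing here points to added oxidation, so the ordinary reading applies.

I will divide phospho-PDHA by total PDHA in each lane and express the result relative to vehicle. My legend will read, "Dichloroacetate decreased inhibitory PDHA phosphorylation, as expected for PDH activation."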